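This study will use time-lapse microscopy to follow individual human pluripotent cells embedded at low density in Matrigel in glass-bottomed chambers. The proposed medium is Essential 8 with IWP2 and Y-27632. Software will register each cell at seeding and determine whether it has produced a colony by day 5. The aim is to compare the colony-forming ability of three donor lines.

The obvious analysis would rank donors by the fraction of tracked cells forming colonies in the proposed medium. However, sparse embedded cells die despite Y-27632, so a healthy line could score badly. Albumin raises survival to near the CloneR level in formative pluripotent stem cell-like cells at 3,000 per dish. Our chambers and lines need their own check, particularly as findings differ between labs.

**Conditions.** The primary medium will contain 1% (w/v) human serum albumin, 10 µM Y-27632 and 2 µM IWP2 for all five days. Each line will have three chambers in this medium and three without albumin, matched for density and Matrigel lot.

**Outcome.** Efficiency per chamber will be 100 × colony-forming cells / cells registered at seeding. Cells that die will remain in the denominator.

**Check.** We will compare the two media within each line before comparing donors. Poor growth in both will prompt a repeat with 10% CloneR replacing albumin and Y-27632, and a review of dissociation, density and gel lot.

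The primary donor comparison will use the albumin-containing chambers.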